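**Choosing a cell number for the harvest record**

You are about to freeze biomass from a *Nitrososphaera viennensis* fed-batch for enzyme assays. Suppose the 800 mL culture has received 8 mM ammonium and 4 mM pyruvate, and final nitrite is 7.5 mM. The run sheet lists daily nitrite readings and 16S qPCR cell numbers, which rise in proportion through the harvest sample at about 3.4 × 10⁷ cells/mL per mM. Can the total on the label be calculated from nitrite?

Nitrite records ammonia oxidized, and it reflects cell number as long as growth keeps pace with oxidation. The two part company in fed-batch cultures given 10 mM ammonium and only 2 mM pyruvate, where cells level off from about 6 mM nitrite. Here, your own cell measurements show that they stayed in step right up to harvest, so the usual conversion holds. Multiply 7.5 mM by 3.4 × 10⁷ cells/mL per mM and by 800 mL. Write about 2 × 10¹¹ cells on the label and freeze the material.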